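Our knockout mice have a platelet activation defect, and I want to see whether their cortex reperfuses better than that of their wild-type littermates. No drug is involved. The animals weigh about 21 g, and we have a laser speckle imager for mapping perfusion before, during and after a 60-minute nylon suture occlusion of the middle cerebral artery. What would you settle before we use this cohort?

Settle whether your wild types will have a platelet-dependent deficit at all. An ordinary suture blocks the vessel mainly by filling it, and perfusion can climb back to 80% or more once it is removed. Even a protective deletion could then look neutral, however detailed your images are.

I would use collagen-coated sutures to provoke platelet activation. Take heat-blunted, disinfected 6-0 nylon, immerse the end repeatedly in fibrillar collagen suspended at 1 mg/ml, and air-dry it. Buy the aggregometry reagent, as gelatin or soluble collagen may not work equivalently. Calibrate a batch on a microbalance to about 5 µg per suture, recheck the diameters, and work without heparin.

Wild types may then remain roughly two-thirds below baseline, giving the knockout room to differ. This estimate is not firmly established, and speckle values may differ from Doppler values. Try both suture types in wild types first, expressing a fixed cortical region as 100 × signal / baseline for an hour after removal. If coated sutures still allow nearly full recovery, check collagen activity and load. If too many mice die, try a lighter coating.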